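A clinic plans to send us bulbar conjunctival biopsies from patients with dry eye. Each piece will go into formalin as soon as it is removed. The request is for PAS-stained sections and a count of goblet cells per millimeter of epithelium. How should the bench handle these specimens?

1. Accept PAS as the readout. Staining misleads when it is taken to show continued MUC5AC production in two-week outgrowths on plastic in keratinocyte serum-free medium. These specimens are fixed without culture, and the question is cell density, so no blot is needed.
2. Section perpendicular to the surface, because oblique cuts distort counts.
3. Stain alongside a known positive section, so that reagent failure cannot pass for cell loss.
4. Count goblet cells, divide by epithelial length to allow for specimen size, and report cells per millimeter.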